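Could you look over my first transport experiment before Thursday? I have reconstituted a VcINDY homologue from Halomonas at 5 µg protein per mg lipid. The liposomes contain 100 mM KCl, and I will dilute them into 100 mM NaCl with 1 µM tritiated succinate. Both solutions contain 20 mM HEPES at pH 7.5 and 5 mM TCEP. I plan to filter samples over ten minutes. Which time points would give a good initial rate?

Change the reductant first, or you may see near-background counts at every time point. TCEP is bigger than succinate, but its three flexible carboxylate arms offer the groups this family recognises. At 5 mM it can shut transport down altogether.

1. Remake both solutions without reductant. If the protein needs one, use 5 mM β-mercaptoethanol or up to 0.5 mM TCEP. Those levels are not established across homologues, so compare them with none.
2. Check what comes along with the protein stock. Assume that anything millimolar with multiple acidic groups inhibits until you show otherwise.
3. Sample at 10, 20, 30, 60 and 120 seconds, subtract protein-free liposomes, and fit the early linear portion.
4. Using the same batch, compare 0, 0.5 and 5 mM TCEP against 5 mM mercaptoethanol. Adjust pH after additions and equalise sodium and potassium. Losing uptake only in high TCEP points to the compound itself rather than reduction.

Adopt a condition whose slope matches the additive-free slope.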